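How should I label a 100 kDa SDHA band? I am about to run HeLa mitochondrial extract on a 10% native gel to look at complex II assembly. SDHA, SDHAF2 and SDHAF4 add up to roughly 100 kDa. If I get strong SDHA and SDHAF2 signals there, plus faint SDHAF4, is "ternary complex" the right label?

SDHA–SDHAF2 is likelier. On 10% native gels, purified human SDHAF4 pushes SDHA complexes up to around 150 kDa, and its own oligomer ladder includes a band around 100 kDa. Your faint signal could therefore be unbound protein.

Labs disagree on these positions, so load the purified proteins, singly and as verified complexes, next to your HeLa sample. (With membrane proteins, you would also match detergent and lipid.) Keep samples cold, probe for all three, and co-immunoprecipitate. Use whichever label fits both the standards and the binding.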